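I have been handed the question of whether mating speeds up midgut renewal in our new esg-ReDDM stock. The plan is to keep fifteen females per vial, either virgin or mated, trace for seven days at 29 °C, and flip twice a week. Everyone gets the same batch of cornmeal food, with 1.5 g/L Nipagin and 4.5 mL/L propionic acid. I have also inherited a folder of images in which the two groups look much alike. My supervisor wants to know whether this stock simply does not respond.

My first thought is to dissect more flies, but that only helps if the virgins are a resting baseline. Their vials can grow microbial slime even on our preserved food, probably because there are no larvae churning it. Microbial stress can raise stem cell divisions severalfold, enough to hide or reverse a mating effect. If most virgin vials are affected, more guts will just give me a more precise wrong answer.

So I will work in this order.

1. I will pilot virgins at our actual density, temperature and flipping schedule, looking daily for a glossy, sticky or mucous film.
2. If I find it, I will double Nipagin to 3 g/L for both groups, with matched solvent. That dose comes from bench experience and has no controlled comparison behind it, so I must confirm clean surfaces, normal survival and normal egg laying. It can also change the microbiota.
3. I will flip both groups every one or two days, shortening the interval if film persists.
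4. I will log every surface at each flip. I am deciding now to exclude slimy vials and report the losses by group.
5. I will score new enterocytes on day seven and phospho-histone H3 on days three and seven after mating, then calculate mated/virgin ratios with vials as replicates.

The old images deserve a look in absolute terms too. Full renewal takes roughly four weeks, so virgins with extensive replacement after one were probably stressed. I can test that by running both groups under the old and new conditions. If virgin values drop and a gap opens, husbandry probably explains the earlier null.

If both groups stay low on clean food, I will check mating success, sampling time and a strain known to respond. I will call our stock unresponsive only with a clean baseline and a confidence interval that rules out a meaningful increase.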